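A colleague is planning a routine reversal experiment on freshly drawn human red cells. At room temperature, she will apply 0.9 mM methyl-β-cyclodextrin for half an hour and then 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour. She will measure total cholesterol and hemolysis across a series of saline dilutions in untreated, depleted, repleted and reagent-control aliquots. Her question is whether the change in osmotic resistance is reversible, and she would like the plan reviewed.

The endpoint is osmotic resistance, which this add-back does restore. The same regimen causes trouble in deformability work, because cells regain their cholesterol while still lacking cholesterol-enriched rim domains and passing poorly through 1.2 µm filters. Her question involves neither property, and she is already measuring the function she wants to describe. She has no need for filtration, domain imaging or a different dose.

The bulk assay is the right way to confirm how much cholesterol left and returned. She should wash the cells before assaying them and express content per cell. For the lysis curves, she should add equal numbers of cells to each saline dilution, incubate for a fixed time, centrifuge, and read hemoglobin in the supernatant. Dividing each blank-corrected reading by that of cells fully lysed in water gives the fraction hemolyzed.

She can expect the repleted curve to return to the untreated one. The plan should go ahead as written, with the aliquots compared by the salt concentration that gives half-maximal lysis.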